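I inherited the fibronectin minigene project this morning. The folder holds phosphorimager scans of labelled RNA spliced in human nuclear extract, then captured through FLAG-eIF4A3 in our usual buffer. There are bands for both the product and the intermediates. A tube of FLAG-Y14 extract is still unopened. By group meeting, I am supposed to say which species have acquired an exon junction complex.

Scoring every band as deposition would wrongly count eIF4A3 that is only associated with spliceosomes. I need fresh reactions with each bait present during splicing, divided between our usual buffer and buffer containing 1% Empigen BB for binding and all washes.

I can skip crosslinking. Once locked around RNA, eIF4A3–MAGOH–Y14 withstands this detergent, so Y14 should still capture mRNA despite binding indirectly. The looser association washes away. I'll score species that both baits retain above tag-only background in Empigen. Since support for this is qualitative, I'll measure my losses between buffers.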